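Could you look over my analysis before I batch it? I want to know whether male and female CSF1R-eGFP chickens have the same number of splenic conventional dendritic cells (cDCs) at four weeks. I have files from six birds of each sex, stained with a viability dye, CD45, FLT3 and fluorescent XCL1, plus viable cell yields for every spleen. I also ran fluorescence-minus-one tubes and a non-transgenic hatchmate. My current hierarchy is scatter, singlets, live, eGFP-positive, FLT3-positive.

The change that matters most is to take eGFP out of that hierarchy. The transgene is an imperfect readout of CSF1R protein. Expect around one splenic cDC in five to be eGFP-negative or low while having the usual amount of the receptor on its surface. Your template drops those cells before it ever examines FLT3.

Rebuild it as follows.

1. Retain a wide leukocyte scatter gate, followed by singlets.
2. Retain the live gate, because dead cells bind XCL1 whether or not they have its receptor, XCR1.
3. Add a CD45-positive gate.
4. Put every remaining cell on a plot of FLT3 versus XCL1, and enclose the FLT3-high XCR1-positive cluster. The tube lacking XCL1 gives the XCR1 boundary, and the bright cluster's lower edge gives the FLT3 boundary. Your present FLT3-positive gate would admit weakly stained macrophage-like cells.
5. Beneath that gate, create eGFP-positive and eGFP-negative or low subsets, with the hatchmate setting the dividing line.
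6. For each bird, divide the step 4 events by the live singlet events and multiply by that preparation's viable yield. Compare these totals between the sexes.

Inspect a few files before running the batch. Nearly all FLT3-high cells should be XCL1-positive, and step 5 should reveal a minority with little or no green signal. If that minority is absent, check whether the old parent gate survived or the cytometer was thresholding on eGFP. In a future stain, confirm that both subsets are MHCII-high and negative for MRC1L-B, CD3 and Bu-1.

Please do not simply scale up counts from the old template. The size of the loss is only loosely established, in young birds of one line, and you cannot assume it is equal in your males and females. Step 5 tells you what it is in each bird.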